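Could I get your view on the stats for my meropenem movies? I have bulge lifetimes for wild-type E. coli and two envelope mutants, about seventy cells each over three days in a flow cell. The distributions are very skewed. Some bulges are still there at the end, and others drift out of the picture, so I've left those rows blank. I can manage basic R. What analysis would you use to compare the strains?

I'd use survival analysis, with Kaplan-Meier curves for display and a Cox model stratified by day to compare strains. It handles the skew, but those blank rows need to go back in, because dropping them preferentially discards long-lived bulges.

1. Give each bulge a row with strain, day, time and event. Time runs from its own onset to rupture (event = 1), or to the last frame where you saw it intact and attached (event = 0, meaning censored). Set aside bulges already present in the first frame, as their age is unknown. Check drifters and survivors for a gap or independent movement, because flow can detach bulges, which stop growing and persist, inflating lifetimes. Add an outcome column with censored, ruptured or detached.

2. Load the package with `library(survival)` and make wild type the reference with `d$strain <- relevel(factor(d$strain), ref = "WT")`.

3. Run `km <- survfit(Surv(time, event) ~ strain, data = d)` and `plot(km, col = 1:3, mark.time = TRUE)`. Printing `km` gives medians with 95% confidence intervals. If a curve never falls to half, report the fraction intact at a fixed time. If bulges detach, that's a competing outcome, so plot cumulative incidence instead, using `Surv(time, outcome)` with outcome as a factor and censored as its first level. Report each strain's detached fraction, and lifetimes with and without those bulges.

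4. Fit `fit <- coxph(Surv(time, event) ~ strain + strata(day), data = d)`, assuming the strains were run together each day. In `summary(fit)`, a hazard ratio of 2 means that surviving attached bulges rupture at twice the wild-type rate. Correct the two mutant p-values with `p.adjust(p, "holm")`.

5. Check `cox.zph(fit)` and the curves. If they clearly cross, a single hazard ratio misleads, so compare restricted mean survival with the survRM2 package, using a cutoff that all strains' follow-up reaches. If you'd rather say that bulges last twice as long, `survreg` with `dist = "lognormal"` gives time ratios after exponentiating the coefficients, provided that distribution fits. Both are best used when detachment is rare.

Plot each day separately too. Cells in one run share conditions, so cell-level p-values can be optimistic, and you really have three biological replicates. If the effect varies between days, more days will help more than more cells.

Finally, count the drifters per strain. Censoring assumes that leaving is unrelated to imminent rupture, so as a sensitivity check only, refit with those that left still attached counted as ruptures when last seen. If the conclusion holds, that's reassuring.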